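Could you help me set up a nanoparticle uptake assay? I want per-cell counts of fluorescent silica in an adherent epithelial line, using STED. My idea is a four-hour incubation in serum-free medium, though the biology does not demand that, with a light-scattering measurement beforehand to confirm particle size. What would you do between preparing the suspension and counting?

I would add 10% fetal bovine serum and check the particles on the cells themselves. On A549 cells, serum-free silica forms micrometre-sized clumps despite looking well dispersed by light scattering. Particles lacking a protein coat might stick more readily to one another and to cells, or clumps might grow slowly in the medium and settle. The clumps saturate the STED detector, cannot be split by watershed, and leave single particles invisible if you reduce the excitation.

Your line could differ, so run paired four-hour exposures with and without serum. Use a fresh dispersion, provisionally around 9 × 10¹⁰ particles/mL, as heavy doses clump in serum too. View both at the same low confocal power. If serum leaves clumps, a smaller dose would be my first experiment. Redo this whenever you switch cells, particles, coating, timing or microscope.

Spots can contain several particles, so report objects per cell, valid for that medium only. When the serum dish shows distinct, unsaturated spots, go ahead and count that condition.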